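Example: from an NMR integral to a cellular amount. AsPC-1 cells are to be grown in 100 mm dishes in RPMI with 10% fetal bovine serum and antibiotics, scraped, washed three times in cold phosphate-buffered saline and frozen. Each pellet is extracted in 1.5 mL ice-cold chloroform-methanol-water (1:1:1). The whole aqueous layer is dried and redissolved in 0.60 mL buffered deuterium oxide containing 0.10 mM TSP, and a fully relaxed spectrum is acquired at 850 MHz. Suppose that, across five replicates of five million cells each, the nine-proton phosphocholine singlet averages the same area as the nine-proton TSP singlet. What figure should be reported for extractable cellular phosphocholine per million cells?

In a fully relaxed spectrum, area is proportional to the number of contributing protons. Both singlets represent nine protons, so equal areas mean equal amounts of phosphocholine and TSP.

That comparison depends on all the TSP being visible. TSP binds to proteins such as serum albumin, which could shrink its sharp signal and inflate the result. Here, however, three washes remove nearly all the serum, and chloroform-methanol precipitates the cellular protein before the standard is added. Too little should reach the tube to matter.

The tube contains 0.10 mmol/L × 0.60 mL = 60 nmol of TSP, and therefore 60 nmol of phosphocholine. This charged metabolite partitions into the aqueous layer, all of which was dried, so no aliquot correction is needed. Dividing by five million cells gives 12 fmol per cell. For a rough cell volume of 2 pL, that is about 6 mM, which is plausible for a cancer line.

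The figure to report is a mean of 12 nmol of extractable phosphocholine per million cells.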